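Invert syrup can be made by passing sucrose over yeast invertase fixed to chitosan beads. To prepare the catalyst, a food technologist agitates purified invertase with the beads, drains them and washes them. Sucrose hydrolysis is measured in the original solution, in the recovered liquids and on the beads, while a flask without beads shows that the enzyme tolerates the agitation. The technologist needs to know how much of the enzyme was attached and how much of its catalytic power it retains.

The customary calculation treats every unit of activity missing from the liquid as attached enzyme. Its flaw is that agitation with a solid can also inactivate molecules that remain dissolved. The flask without beads says nothing about damage that requires beads. Denaturation at the solid surface is suspected, though unproven.

Both answers should therefore come from a protein balance.

1. Measure total protein, P₀, and total activity, A₀, in the original solution.
2. Measure the same totals, P₁ and A₁, in the drained liquid plus washes. Use buffer agitated with beads as the protein blank, and inspect for precipitate, which would be mistaken for attached protein.
3. Assay the washed beads under the same conditions to obtain their total activity, B.
4. Compare A₁/P₁ with A₀/P₀. Binding alone leaves these specific activities equal, so a decline beyond replicate error indicates inactivation in the liquid.
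5. Calculate yield as (P₀ − P₁)/P₀.
6. Calculate effectiveness as B/[(P₀ − P₁) × A₀/P₀].
7. Describe (A₀ − A₁)/A₀ as the apparent yield. Accept B/(A₀ − A₁) as effectiveness only when specific activity is unchanged.

To see what is at stake, suppose a quarter of the invertase binds and a third of the remainder is inactivated. Half the activity disappears, so the apparent yield is twice the real one. The beads are credited with twice the enzyme they hold and seem half as effective. The distortion is worst when little binds, and its size must be measured for each enzyme and support.

Where specific activity declines, try gentler agitation, but compare activity per gram of beads as well, since faster mixing may still give the better catalyst.

This calculation requires nearly pure invertase. With crude yeast extract, selective binding can legitimately put activity yield above protein yield.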